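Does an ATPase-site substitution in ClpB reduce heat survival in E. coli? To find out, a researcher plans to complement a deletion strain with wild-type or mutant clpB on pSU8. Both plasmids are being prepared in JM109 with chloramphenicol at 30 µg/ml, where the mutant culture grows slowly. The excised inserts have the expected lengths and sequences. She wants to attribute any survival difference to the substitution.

**Are the plasmids necessarily matched?**

No. JM109 can harbour IS10, and routine selection can favour its insertion upstream of cat in burdensome constructs, leaving inserts intact.

**What must she measure first?**

She should size each backbone using enzymes that spare IS10. An extra 1.3 kb calls for PCR and sequencing across the cat promoter.

**How should she prepare the comparison?**

She should use unaffected clones, selecting at about 10 µg/ml from transformation onwards, provided untransformed cells are suppressed. Dose evidence is limited, so she should recheck the backbones before interpreting survival.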